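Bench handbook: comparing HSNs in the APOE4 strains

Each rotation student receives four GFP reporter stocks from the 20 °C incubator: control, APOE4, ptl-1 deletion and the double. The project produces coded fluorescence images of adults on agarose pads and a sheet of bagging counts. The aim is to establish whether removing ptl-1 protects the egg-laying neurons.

Measuring somas is customary, but ptl-1 deletion alone changes their appearance.

1. Apply FdUR from mid-to-late L4, because internal larvae may distort neurons.
2. Image on day 3, because guidance-like bends accumulate in adults.
3. Calculate the fraction of proximal axons with extra right angles, 45° stretches or anterior hooks, since these track dysfunction. One ventral turn is normal.
4. Log blebbing, beading and loss separately, as they appear inconsistently. Confirm loss by DIC, because GFP dims.
5. Check rankings against untreated siblings' bagging, because supporting evidence is limited.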